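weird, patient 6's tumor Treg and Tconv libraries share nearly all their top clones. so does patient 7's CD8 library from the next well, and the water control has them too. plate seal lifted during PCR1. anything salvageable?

Probably not from those libraries, but the samples may be fine if you have leftover cDNA, RNA or DNA. The same clones in another patient and the water, after a lifted seal, almost certainly mean cross-contamination. Repeating PCR2 or resequencing won't help, because the mixing happened in PCR1.

Rerun from material that never went on that plate, using fresh reagent aliquots in a bleach-cleaned pre-PCR area. Test water alone first if template is scarce. Split each sample into duplicates, space them apart with blanks between, and use caps or a heat seal. If the clones reappear in the water, look for contaminated reagents or workspace. If the water is clean but the patients still share them, suspect mixing before PCR1.

If no template remains, look for frozen cells or tissue to sort again. Failing that, compare CDR3 nucleotide sequences across the whole plate. A clone far more abundant in one well probably originated there, especially if UMIs added before PCR support it. That may rescue dominant clones from distant wells, or patient 7 after filtering, for exploratory use.

I would exclude patient 6's Treg/Tconv overlap unless you can repeat it. Real sharing and leakage look identical, and subtracting the water's clones could remove the very ones you wanted to measure.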